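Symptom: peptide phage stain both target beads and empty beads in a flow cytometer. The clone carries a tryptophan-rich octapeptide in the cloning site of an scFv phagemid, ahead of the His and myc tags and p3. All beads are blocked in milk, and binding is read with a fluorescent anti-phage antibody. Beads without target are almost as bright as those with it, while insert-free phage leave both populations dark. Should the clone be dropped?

Switching blockers is the usual first move, but it tests the same fusion again. A hydrophobic peptide and a long tagged linker can together bind blocked surfaces, which clean insert-free phage cannot exclude. Keep the peptide and replace everything between it and p3, including any amber codon, with three alanines. Titrate both versions at matched virion concentrations on both bead types, with peptide-free phage for each vector. If empty beads dim while target beads stay bright, keep the clone. Otherwise, investigate bead or milk binding. Evidence for this remedy is limited, so let your comparison decide.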